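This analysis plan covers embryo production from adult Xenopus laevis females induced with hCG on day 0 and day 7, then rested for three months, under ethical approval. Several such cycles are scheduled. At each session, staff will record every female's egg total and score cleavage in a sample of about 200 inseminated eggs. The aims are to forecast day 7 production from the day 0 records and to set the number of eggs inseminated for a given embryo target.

Each embryo count arises from two things, the number of eggs laid and their ability to be fertilised. Because the ovary contains oocytes of every stage, laying is about as plentiful on day 7 as on day 0, whereas fertilisability may decline. Forecasting a smaller clutch of normal quality would misjudge both, so we will analyse them separately.

For a female with day 0 egg total N and cleavage proportion p, the forecast will be N eggs cleaving at 0.65 × p. For a target of E embryos, we will inseminate E / (0.65 × p) eggs, drawn from several females and kept apart because clutches vary widely.

The multiplier is provisional. The fall in cleavage is less securely known than the maintained yield, may be milder, and is an extrapolation where starting rates are high. After several cycles, we will replace it with mean day 7 cleavage divided by mean day 0 cleavage. Rested females fertilised on the same day with the same sperm will help separate re-induction effects from poor sessions.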